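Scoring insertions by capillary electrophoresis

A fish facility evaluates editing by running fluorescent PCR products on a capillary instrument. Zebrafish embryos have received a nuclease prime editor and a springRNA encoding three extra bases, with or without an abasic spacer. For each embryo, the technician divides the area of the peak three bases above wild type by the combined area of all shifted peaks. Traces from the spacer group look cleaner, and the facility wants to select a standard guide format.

Such traces arise because each embryo is a mosaic of repair products, which the instrument separates by length. Copying that runs into the guide scaffold creates some of the longer products. An abasic spacer suppresses these, and the intended peak then makes up more of the shifted signal even if it has not grown. In zebrafish embryos the suppressed products are not detectably replaced by exact insertions, despite the spacer's usefulness in cultured human cells.

Rescore each trace by dividing the intended peak's area by the area of all allele peaks, wild type included. This approximates yield. It needs confirmation by sequencing, because a fragment of the right length may contain the wrong bases.

The change most likely to enlarge that peak is a pegRNA with about 13 nt of homology between the scaffold and the insert template. It typically gives several times more exact product, probably by annealing across the break. Few loci have been characterized, so run about ten embryos per format and adopt the one with the highest sequence-confirmed yield.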